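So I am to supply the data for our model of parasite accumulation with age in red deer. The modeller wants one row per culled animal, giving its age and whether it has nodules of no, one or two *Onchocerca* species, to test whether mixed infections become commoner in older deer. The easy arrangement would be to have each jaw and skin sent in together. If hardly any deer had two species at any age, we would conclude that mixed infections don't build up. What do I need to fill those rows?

I need the carcasses. On skinning, a red deer's *O. jakutensis* nodules travel with the hide and its *O. flexuosa* nodules stay on the body, largely in the back-muscle fascia. A deer with both would enter my table as a single infection, and the model could show no build-up simply because I had lost the second species.

Could the modeller adjust for that? No. The pattern comes from looking at skinned deer, without counting nodules on each surface, so I have no detection rate to hand over. I have to solve this during collection.

First, I'll be present at skinning and give jaw, hide and carcass the same number.

Next I'll search the inside of the hide at the lower back and thighs, then the fascia on the carcass from shoulder blades to sacrum and over the thighs. Young and old get the same search, including those with clean hides.

The nodules go into 10% v/v subtilisin solution, pH 8.0, plus 2 drops of Mollescal-C per 10 ml, at 58 °C. I'll start the small ones on 2 hours and fix the released worms in 70% ethanol.

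Then comes microscopy, followed by nd5 sequencing. They mostly agree, but sequencing can pick up an infection I overlooked, which here could turn a one into a two.

For each row, I'll pool the identifications from both surfaces and count the species. A deer whose carcass I missed gets a missing value. I'll head the column "species detected in nodules", because *O. flexuosa* can be there without my finding its nodules and *O. skrjabini* makes none.

Today I'll ask the cull organiser for a place in the larder, and tell the modeller to fit the age effect only to deer searched on both hide and carcass.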